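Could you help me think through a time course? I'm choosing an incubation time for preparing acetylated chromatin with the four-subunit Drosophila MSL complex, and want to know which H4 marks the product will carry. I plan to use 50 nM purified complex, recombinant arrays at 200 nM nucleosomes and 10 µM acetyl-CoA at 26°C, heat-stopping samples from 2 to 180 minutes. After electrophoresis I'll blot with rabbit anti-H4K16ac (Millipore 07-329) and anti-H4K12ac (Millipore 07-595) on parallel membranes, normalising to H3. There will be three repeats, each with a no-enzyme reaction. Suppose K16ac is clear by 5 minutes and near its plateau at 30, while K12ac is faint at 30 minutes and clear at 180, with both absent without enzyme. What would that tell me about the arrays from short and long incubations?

Let's sketch the two curves. K16ac climbs early and levels off around 30 minutes, while K12ac lags and rises afterwards. Neither appears without enzyme, so both depend on the complex. We have 400 nM H4 tails and 10 µM acetyl-CoA, a 25-fold excess, so there is ample donor for more than one acetyl group per tail.

We should ask whether the K12ac antibody could be seeing acetylated K16, only four residues away. If so, its signal should follow the K16ac curve. Yet at 30 minutes, when nearly all the K16ac is already present, it is faint. Even if we assign that whole faint band to cross-reaction, we cannot explain the later rise. To rescue the idea, K16ac would have to keep increasing severalfold behind a saturated blot, which is unlikely if we expose within the linear range. Recognition of acetylated K8 or K5 is harder to exclude, but it would still mean that acetylation had spread beyond K16.

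Could we also be reading too much into band strength? The antibodies have different sensitivities, so we cannot turn their signals into a K12-to-K16 ratio, and a plateau need not mean that every tail is modified. That limits statements about occupancy, but the order of events holds because we compare each antibody with itself over time.

So we would conclude that the complex prefers K16 and acetylates K12 more slowly. Short incubations give arrays carrying mainly K16ac, while 180 minutes gives K16ac plus K12ac, probably often on the same tails and possibly with K8ac and K5ac, which we haven't probed. For selective K16 acetylation, we would stop at roughly 10 to 30 minutes, choosing the earlier end for purity and the later end for yield. We would need mass spectrometry only if we wanted exact occupancies or combinations.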